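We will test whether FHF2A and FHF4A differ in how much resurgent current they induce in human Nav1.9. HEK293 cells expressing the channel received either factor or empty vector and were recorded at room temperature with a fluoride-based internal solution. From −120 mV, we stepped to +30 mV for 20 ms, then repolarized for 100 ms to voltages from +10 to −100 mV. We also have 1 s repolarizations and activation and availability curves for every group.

The primary outcome will be the early inward hump, because FHF-mediated resurgent current in Nav1.9 peaks about 2 ms after repolarization. A second current builds over tens of milliseconds even without FHF. A whole-step maximum could score it as resurgence, while subtracting the final current would understate resurgence by that buildup. We will use neither calculation.

Before comparing factors, we will overlay normalized FHF and vector traces and fix one measurement interval. It will open once vector tails have largely decayed and close before the slow rise. The provisional start is 4 ms, which costs about a fifth of the peak at −70 mV, so we will move it earlier if the tails allow.

Each cell's score will be 100 × (largest leak-subtracted inward current in the interval)/(peak transient current near −30 mV).

In the 1 s records, we will check that the hump decays while the slow component persists. The latter will be a separate outcome. Its identity as window current is an inference, which we will examine by comparing its voltage dependence with activation(V) × availability(V) × (V − Erev), using each group's own curves.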